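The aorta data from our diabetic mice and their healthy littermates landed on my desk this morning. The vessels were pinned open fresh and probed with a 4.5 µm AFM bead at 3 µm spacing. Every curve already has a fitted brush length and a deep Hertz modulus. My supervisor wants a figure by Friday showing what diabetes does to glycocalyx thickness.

This figure needs two panels, because excised aorta is only partly coated. Bare spots still return a fit, with a fictitious short length and an inflated modulus, so an overall average could show thinning when only coverage fell.

I will separate the curves with a two-component Gaussian mixture on log length and log deep modulus, calling the long, soft group covered. Those labels are inferred, so I will check for distinct clusters and spatial patches. One panel will show each mouse's covered fraction. The other will show its geometric mean length from covered sites only.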